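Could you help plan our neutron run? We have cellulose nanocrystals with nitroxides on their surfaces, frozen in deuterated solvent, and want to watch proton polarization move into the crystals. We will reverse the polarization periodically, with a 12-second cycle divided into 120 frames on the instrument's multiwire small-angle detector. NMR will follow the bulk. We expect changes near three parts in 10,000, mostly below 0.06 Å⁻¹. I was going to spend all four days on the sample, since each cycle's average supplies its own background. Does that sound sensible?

Give about half of that time to a cycled solvent blank. The average supplies only the static background. A wire detector can have its own response locked to the frames, around 7 × 10⁻⁴ per pixel, with a phase that steps between rows. Even illumination mostly averages this away, but modulation from leaked beam travels along the wires into your low-Q range. Longer counting will not reduce it. That size comes from a single detector, so let your blank establish yours.

1. Before counting, examine the image and adjust the beamstop to minimize leakage. Then leave it alone.

2. Run matched solvent with the sample's microwave cycle, trigger, 120 frames and geometry, aiming for similar statistics. A dilute suspension can substitute, but subtracting it costs some signal.

3. Avoid beam-spot normalization, because the spot's apparent transmission change may belong to the detector. For 3 mm of 94% deuterated material, the real ΔT/T is about a tenth of the bulk polarization change. Make the corresponding estimate for your cell from NMR.

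4. Bring both runs to one scale and subtract their respective cycle means to obtain Z(Q,k) for frame k.

5. Calculate C = (2/120)ΣZ cos(2πk/120) and S = (2/120)ΣZ sin(2πk/120). Include higher harmonics only if the residuals demand them.

6. Plot atan2(S,C) for bright pixels. A staircase across rows points to the detector. Also compare radial averages from rows through the leak with strips clear of it, which should agree if your scattering is isotropic.

7. At each Q, subtract the blank's C and S from the sample's, and model what remains. This is the essential correction, and it assumes the detector behaves alike in both runs. Skip it only if the blank's modulation proves negligible.

8. Independently fit the sample's Z with your transport model, polarization-dependent incoherent scattering constrained by NMR, and a smooth background in both Q and time. A flat offset will not do. Quote the gap between the routes as systematic uncertainty.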